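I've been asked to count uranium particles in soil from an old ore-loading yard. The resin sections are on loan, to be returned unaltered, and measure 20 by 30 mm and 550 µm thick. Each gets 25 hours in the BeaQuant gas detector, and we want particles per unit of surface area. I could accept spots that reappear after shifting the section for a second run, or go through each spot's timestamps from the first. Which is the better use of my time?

Most people would worry that alphas from deep grains cannot escape, but we only want a surface count, so buried grains are no loss.

What bothers me more is calling something a particle because it makes a dot. Forms that simple arise in several ways, and a test helps only if the alternatives fail it. I remember that bacteria incapable of making biofilm can clump when viruses burst cells in the culture. The clumps are real, dark objects, so software scores them as biofilm anyway.

What real object in my sections could pass for a grain? An air pocket could. Past roughly 100 µm thickness, surface pockets can produce faint hotspots, probably by charging and discharging at high voltage. They would shift exactly as grains do, leaving me with an inflated count that I believed I had verified. Spectra wouldn't reliably rescue me, and I can't thin borrowed sections.

So I'll use the timestamps, making 25 one-hour bins for every spot, bright ones included. Grains should be flat within counting noise. A climb over the first 4–10 hours followed by a plateau points to a pocket, and fading points to dust or electronics. I'll merge sparse bins until they average more than five counts, and report steady, probably false and unresolved spots separately.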